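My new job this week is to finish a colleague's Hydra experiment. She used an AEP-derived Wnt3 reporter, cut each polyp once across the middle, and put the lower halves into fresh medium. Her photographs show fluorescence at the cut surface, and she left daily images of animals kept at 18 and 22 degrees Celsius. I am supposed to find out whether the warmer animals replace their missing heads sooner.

I should keep this line and compare regeneration times in the usual way. The AEP background would matter if I were trying to produce extra heads by holding wounds open. In that assay Basel and 105 respond, while AEP can turn on Wnt genes and build nothing. For an aboral head, I would also need to remove the regenerating oral end again to lift its inhibition.

Here, each animal received one cut and is replacing its missing head at the oral end. That is normal regeneration, which AEP performs, so I have no reason to change strains or cut again.

I will hide the temperature labels and record the first day on which each animal shows tentacle buds. Animals without buds in their last photograph will stay in the analysis as not yet regenerated. Then I will plot the fraction with tentacles against time and compare temperatures, allowing for the daily observation intervals and any shared dishes. Earlier tentacles in the warm group would support faster head replacement.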